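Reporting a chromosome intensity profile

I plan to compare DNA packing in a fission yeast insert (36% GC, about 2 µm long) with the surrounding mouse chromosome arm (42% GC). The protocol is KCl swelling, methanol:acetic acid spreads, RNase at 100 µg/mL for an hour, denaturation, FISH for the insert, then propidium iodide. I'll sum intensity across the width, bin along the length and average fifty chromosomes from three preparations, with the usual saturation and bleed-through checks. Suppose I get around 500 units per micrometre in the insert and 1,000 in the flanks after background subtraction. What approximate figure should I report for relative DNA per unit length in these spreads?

The measured ratio is 500 divided by 1,000, or 0.5. Reading this as a DNA ratio requires similar fluorescence per unit of DNA in the insert and flanks. They share fixation, RNase treatment, staining and optics, so only regional differences can fail to cancel.

Base composition is one such difference. Propidium, however, intercalates with little sequence preference. Even if binding were directly proportional to GC content, equal amounts of DNA would give a ratio of 36/42, or 0.86, and the corrected result would move only to about 0.58. The real bias is probably much smaller.

FISH could also leave different proportions of duplex DNA, which propidium favours. Six percentage points of GC shift melting temperature by roughly 2 to 3°C, but ordinary denaturation is designed to open both sequences, and both then have the same opportunity to re-pair. Probe binding adds some duplex to the insert, which would brighten it. A selective halving of its staining is therefore unlikely.

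Optical blur brings some flank signal into the insert, but resolution of roughly 0.25 µm is small against a length of 2 µm. It affects mainly the boundary bins, and summing across the width accounts for any difference in thickness.

The figure to report is about 0.5: in these spreads, the insert contains roughly half as much DNA per unit length as the surrounding mouse arm, as estimated by propidium fluorescence. The central insert bins give the cleanest value, and no GC correction is warranted.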